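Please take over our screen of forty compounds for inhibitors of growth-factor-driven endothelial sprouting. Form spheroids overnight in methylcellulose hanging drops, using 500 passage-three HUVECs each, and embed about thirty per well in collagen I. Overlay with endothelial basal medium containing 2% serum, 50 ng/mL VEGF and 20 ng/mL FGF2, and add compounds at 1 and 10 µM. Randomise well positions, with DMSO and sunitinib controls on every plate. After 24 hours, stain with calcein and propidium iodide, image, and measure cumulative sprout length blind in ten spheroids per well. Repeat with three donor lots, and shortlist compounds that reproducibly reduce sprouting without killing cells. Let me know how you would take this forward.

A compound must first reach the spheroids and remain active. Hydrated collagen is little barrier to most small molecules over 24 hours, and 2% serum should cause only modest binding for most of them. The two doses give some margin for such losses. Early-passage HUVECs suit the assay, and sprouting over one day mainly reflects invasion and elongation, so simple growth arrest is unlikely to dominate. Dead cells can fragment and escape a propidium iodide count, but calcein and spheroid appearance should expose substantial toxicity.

Could a single medium give the wrong shortlist? It can in differentiating stem-cell cultures, where mixed cell types build networks without added factors and a compound's effect can change with the medium. These are purified HUVECs, whose sprouting over one day depends largely on the factors supplied, and that driven response is exactly what you want to inhibit. FGF2 may partly cover for blocked VEGF signalling, or the reverse, so a selective inhibitor could look weaker. That limits what a negative means, but it does not undermine compounds that suppress the combined response.

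I would run the screen as written in the supplemented medium, at 1 and 10 µM across three donor lots. My only addition would be a few DMSO wells without growth factors on each plate, to show the baseline sprouting.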